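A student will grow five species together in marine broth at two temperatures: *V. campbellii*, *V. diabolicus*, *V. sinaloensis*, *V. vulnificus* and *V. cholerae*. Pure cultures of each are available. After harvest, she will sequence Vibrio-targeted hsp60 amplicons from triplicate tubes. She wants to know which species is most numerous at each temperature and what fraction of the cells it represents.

Vibrio species yield unequal numbers of hsp60 reads per cell. In cultured mixtures, *V. vulnificus* and *V. cholerae* appear at just over twice their true share when each forms a tenth of the cells, and about 1.3 times when each forms nearly a third. *V. diabolicus* and *V. sinaloensis* appear severalfold too scarce.

**1. If all three tubes put *V. cholerae* first, is it the most numerous?**

It need not be. A minor species can collect more reads than a dominant one, and replicate tubes share the same distortion. Sequencing more deeply will not reveal it either. Nor can she fix it by halving the reads of the two species with a second hsp60 copy. That copy may be part of the explanation, but the cause is unknown, and a factor of two cannot cover the differences among all five species.

**2. What should she add to the experiment?**

Above all, she needs replicated even and uneven mixtures of counted cells from her pure cultures, extracted and amplified exactly like the tubes. The figures above belong to one combination of primers, kit and cycling, so she must measure her own.

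For all libraries, she should use genome-derived references trimmed to the amplicon, retain reads with at least 90% identity to a Vibrio reference, and include and sum both gene copies where present. She then compares each mixture's read shares with its cell shares.

**3. When may she report fractions of cells?**

She may do so when her mixtures support it. If the mismatch matters, she can try calculating efficiencies from the even mixture as read share over cell share, dividing sample shares by them, and rescaling to total one. Any uncalibrated species needs a range of trial values. Because this assumes constant relative efficiencies, it must recover her uneven mixtures. If it fails, she should report read shares, flag *V. vulnificus* and *V. cholerae* as possible overestimates, and leave the most numerous species unnamed.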